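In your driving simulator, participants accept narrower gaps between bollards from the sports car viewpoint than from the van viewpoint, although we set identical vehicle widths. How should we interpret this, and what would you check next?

The likeliest explanation is eye-height scaling. People judge widths partly relative to their eye height above the ground, so the same gap looks wider from a lower seat unless they fully recalibrate. I wouldn't read it as greater risk-taking yet.

If the cockpits differ, the visible bonnet and cabin may also make the van seem wider or hide the bollard bases earlier. Drivers may simply expect vans to be wider too, whatever width is set in the software.

First confirm that field of view, lateral seat position, camera distance to the bollards and approach speed match, and that the visible models are equally wide as well as their collision boxes. Then cross the two cockpits with two eye heights, say 1.1 and 1.7 m, adding a no-cockpit condition at each. Use a fixed speed, counterbalanced blocks and no collision feedback, and estimate the gap accepted half the time.

An effect that follows height even without a cockpit supports eye-height scaling, while one that follows the cockpit suggests assumed vehicle size or visibility. Ask for separate matches of gap width and vehicle width as well. If both are equal across vehicles but acceptance still differs, drivers are probably choosing different safety margins. If you just need the difference reduced, give practice with feedback in each vehicle.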